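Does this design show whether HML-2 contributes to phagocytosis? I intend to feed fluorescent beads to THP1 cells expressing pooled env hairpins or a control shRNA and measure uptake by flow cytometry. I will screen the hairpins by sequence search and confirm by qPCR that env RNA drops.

Not yet. In THP1 cells, at least one HML-2 pool that looks specific by sequence also lowers RNA from other endogenous retrovirus families. Altered uptake could then be credited to the wrong family.

Use your validation cDNA to measure about five other expressed families, including distant ones, with primers that cannot amplify HML-2. Compare against control shRNA across three biological replicates, with and without beads. Confidence intervals excluding a meaningful drop support specificity among those families. If any fall, test each hairpin separately, and meanwhile report bead uptake after a knockdown of several families.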